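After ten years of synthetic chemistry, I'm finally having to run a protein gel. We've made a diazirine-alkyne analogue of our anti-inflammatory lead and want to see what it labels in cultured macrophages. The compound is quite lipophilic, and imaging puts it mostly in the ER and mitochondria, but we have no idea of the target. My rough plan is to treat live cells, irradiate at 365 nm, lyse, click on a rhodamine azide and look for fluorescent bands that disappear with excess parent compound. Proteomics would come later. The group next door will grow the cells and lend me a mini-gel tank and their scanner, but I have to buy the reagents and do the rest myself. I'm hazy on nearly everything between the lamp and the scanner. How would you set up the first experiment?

Your plan is sound. I'd run five conditions: probe, probe plus parent, probe without UV, DMSO alone and a higher probe dose. Don't boil the samples, as standard protocols suggest, because your target may well be a membrane protein that aggregates with heat.

1. Treat cells in six-well plates with 1 µM probe (10 µM for the higher dose) for 30 minutes in serum-free medium, since albumin binds lipophilic compounds. For competition, add 20 µM parent 30 minutes earlier and leave it in. Match DMSO throughout.
2. Rinse with cold PBS and irradiate on ice, lid off, for 5 to 10 minutes.
3. Scrape, pellet and sonicate in 100 µL cold PBS with EDTA-free protease inhibitors. Add SDS to 0.4% and keep the whole lysate. Avoid Tris, EDTA and DTT, which hinder the click.
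4. Measure protein with a BCA kit and adjust to 1 mg/mL.
5. To 50 µL, add TAMRA azide (25 µM final), TBTA (100 µM), copper sulfate (1 mM) and fresh TCEP (1 mM). Leave for an hour at room temperature in the dark.
6. Add one-third volume of 4× reducing Laemmli buffer and leave for 15 minutes at room temperature.
7. Load 20 µg per lane beside a prestained ladder on a precast 4 to 20% gel. Buy gels that fit the tank, with matching running buffer, and remove the bottom tape. Run at 120 V until the blue front exits, taking most free dye with it.
8. Rinse and scan on the TAMRA or Cy3 channel, including the wells. Only then stain with Coomassie to check loading, since it quenches fluorescence.

Expect many bands, and pursue those that need UV and reproducibly fade with parent. If dye haze obscures them, precipitate with methanol and chloroform after the click. If nothing competes, lower the probe concentration to reduce nonspecific labelling. A scarce target may only show up by proteomics, so a gel without competition needn't end the project.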